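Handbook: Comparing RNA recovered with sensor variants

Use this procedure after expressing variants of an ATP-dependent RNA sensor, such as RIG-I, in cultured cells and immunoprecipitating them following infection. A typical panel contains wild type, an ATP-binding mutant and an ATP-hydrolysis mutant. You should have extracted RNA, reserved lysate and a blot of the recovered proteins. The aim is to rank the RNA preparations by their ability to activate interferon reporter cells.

1. Expect RNA from hydrolysis-deficient RIG-I to be essentially non-stimulatory. Treating its extra RNA as a diluent predicts only a two- to threefold drop, which understates the loss. Hydrolysis normally clears the sensor from host duplexes. Without it, abundant host RNA apparently occupies the protein and leaves little for viral ligands. Tight binding to pure triphosphate RNA does not guarantee capture in cells. Nor does strong signaling, since this mutant responds to host RNA that wild-type reporters ignore.

2. Classify each mutation, because the defects behave differently. The ATP-binding mutant K270I cannot signal, but its RNA is roughly as stimulatory as that from wild type.

3. Establish background with an irrelevant protein and an RNA-binding mutant, both recovered from infected cells. The hydrolysis mutant may be indistinguishable from them.

4. Record yields and the 28S:18S ratios of inputs and pulldowns. Preferential 28S recovery points to trapping on ribosomes.

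5. Deliver equal RNA masses, initially about 250 ng per well of a 24-well plate, and titrate wild-type RNA for calibration. After subtracting background, calculate A as the wild-type mass giving the same signal divided by the mutant mass transfected.

6. Calculate A × Y, where Y is RNA per recovered protein for the mutant divided by that for wild type. Simple dilution gives about one, and a far smaller value indicates missing stimulatory RNA. For undetectable activity, use the detection limit to state an upper bound.

7. Measure viral RNA before and after pulldown, because a constitutively active mutant might suppress infection through interferon. Also assay a mixture of both preparations to reveal inhibitors. These checks matter because competition remains an inference.

8. Supply ATP in purified-protein follow-ups. Without hydrolyzable ATP, wild type binds ribosomes about as well as the mutant.

9. Test other sensors and endogenous expression separately. The expectation rests on overexpressed RIG-I and supports no exact fold difference.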